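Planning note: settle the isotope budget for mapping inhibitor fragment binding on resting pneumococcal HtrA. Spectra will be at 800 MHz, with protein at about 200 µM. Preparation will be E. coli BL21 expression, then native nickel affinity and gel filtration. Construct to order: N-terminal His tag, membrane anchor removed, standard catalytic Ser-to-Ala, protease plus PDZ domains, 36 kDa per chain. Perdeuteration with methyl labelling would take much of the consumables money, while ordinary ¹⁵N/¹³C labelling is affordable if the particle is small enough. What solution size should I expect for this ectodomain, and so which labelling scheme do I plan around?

A 36 kDa chain at 200 µM is workable at 800 MHz with amide TROSY, although assignment without deuterium will be laborious. A trimer at 108 kDa would need deuteration and methyl labels. The familiar HtrAs are trimers or larger, but DegP and the human enzymes are uncertain guides to a Gram-positive ectodomain cut from its anchor. This one could be monomeric at rest.

I could simply let gel filtration decide, but what would I be sizing? HtrA binds unfolded proteins, and substrate binding drives assembly in this family. The Ser-to-Ala mutant can still grip substrates but cannot cleave and release them. It will spend hours overexpressed among E. coli proteins, and neither native nickel affinity nor gel filtration reliably removes tightly held cargo. I could get a symmetrical, reproducible peak at several hundred kilodaltons, with a clean gel because the passengers are heterogeneous or small. Light scattering would confirm the mass. The money would then go on deuterating a substrate-loaded assembly, with the very sites the fragments need already occupied.

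The other worries seem smaller. Removing the anchor disposes of micelles and the obvious source of hydrophobic aggregation, and a short His tag adds little mass. Switching to active enzyme for NMR would clear the cargo but risk self-digestion over days at this concentration, so the mutant is worth keeping, provided it is emptied.

That means washing it on the nickel column in urea or guanidine and refolding before gel filtration. Since refolding can itself go wrong, I would first compare an unlabelled batch with fresh, natively purified Ser-restored protein by SEC-MALS, loading enough to approach the NMR concentration. If both are near 36 kDa, ordinary labelling goes ahead. If both are trimeric or larger, the assembly is probably intrinsic and methyl labelling earns its cost. If only the mutant is large, the stripping or refolding needs fixing before any isotope is bought.

I would budget provisionally for a 36 kDa monomer and ¹⁵N/¹³C labelling of stripped, refolded protein, holding the isotope order until that comparison is in.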